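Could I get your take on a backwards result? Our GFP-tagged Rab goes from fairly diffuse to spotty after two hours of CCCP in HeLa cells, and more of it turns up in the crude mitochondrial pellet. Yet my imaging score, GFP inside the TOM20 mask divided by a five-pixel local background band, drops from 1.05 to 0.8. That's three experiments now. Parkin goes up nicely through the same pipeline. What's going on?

My best bet is that the Rab really is recruited, but to structures beside the mitochondria, so its signal lands in your background band and pushes the ratio down. Parkin coats the outer membrane itself, whereas Rabs can sit on vesicles or phagophores just outside the TOM20 mask.

The quickest check is to plot the mask and band intensities separately from your existing images, each normalized to whole-cell GFP. On a few treated cells, overlay both outlines and draw intensity profiles across mitochondria, looking for offset peaks. That should separate these possibilities:

1. If the band brightens and contains the spots, the score is the problem. Measure proximity instead, since Manders can miss adjacent spots too. Dilate the mask by about 0.5 µm and divide by cytoplasm farther away in the same cell. Plotting GFP against distance from the mask edge will help you choose the width, which you should fix before scoring fresh data.

2. If the spots sit on mitochondria that the mask misses, segmentation is failing. Parkin drives TOM20 degradation, which can begin by two hours, so the most affected mitochondria may get counted as background. Mask on HSP60 instead, and add 30 and 60 minute time points.

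3. If the spots show no preference for mitochondrial edges, the Rab may be moving onto endosomes, lysosomes or Golgi that share the perinuclear space. Costain for LAMP1 and the Rab's usual compartment, and compare spot-to-mitochondrion distances with randomized positions in the same region, since crowding alone can raise proximity.

The crude pellet can't settle this, because it also brings down those other organelles. For biochemical support, use a Percoll gradient or mitochondrial immunocapture, and blot for contaminants.

Next time, I'd image the Rab with HSP60 and LC3, with and without Parkin, ideally by Airyscan or SIM. HeLa cells have essentially no endogenous Parkin, so they provide a handy test of whether your Rab needs it. Include 10 µM oligomycin plus 4 µM antimycin A, since CCCP also disrupts lysosomal pH. Repeat the profiles there, as a protein may form adjacent spots with one drug and rings with another. Rab hugging mitochondria beyond chance under both treatments would make a convincing case for recruitment, though it wouldn't prove membrane contact or insertion.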